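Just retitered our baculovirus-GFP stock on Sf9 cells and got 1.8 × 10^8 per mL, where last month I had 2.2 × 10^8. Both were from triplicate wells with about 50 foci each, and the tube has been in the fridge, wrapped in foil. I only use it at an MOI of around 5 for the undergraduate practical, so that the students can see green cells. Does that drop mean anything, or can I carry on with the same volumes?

Carry on with the same volumes, because those two titers agree within the precision of the assay. With about 150 foci counted in each titration, chance alone gives each estimate a standard error of roughly 8%, before you add pipetting error and differences in the cells from month to month. A gap of 18% is unremarkable.

Even if the drop were real, your MOI would only go from 5 to about 4.1. In theory, that takes the proportion of infected cells from just over 99% to about 98%, which the students will never notice. The condition of the Sf9 cells matters much more, so use a log-phase culture with viability of around 95% or better, and infect about 48 hours before the class for bright green cells.

Keep the stock in the fridge in its foil, where baculovirus usually holds up well for months. There's no need to titer it again now, though it's worth infecting a spare well a week before the practical if the tube has sat for six months or more.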